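Quality checks mislead when they ask less of a reagent than the experiment will. Biochemists meet this with zinc-finger proteins, which recognise particular DNA sequences. A preparation can glow through its fluorescent tag and run at the correct size, yet reveal no preferred sequence. The reason is unknown, but the practical point travels well: showing that something is present leaves open whether it performs.

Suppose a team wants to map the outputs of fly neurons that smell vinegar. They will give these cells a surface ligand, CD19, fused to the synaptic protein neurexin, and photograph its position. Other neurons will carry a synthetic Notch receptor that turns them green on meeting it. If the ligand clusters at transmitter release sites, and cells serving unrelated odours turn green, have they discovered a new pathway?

The claim would lean on an easy check to guarantee a difficult behaviour, which is how reagents come to be overrated. The clusters are the equivalent of the glowing tag, and marking only connected cells is the equivalent of recognising DNA. Whereas the failed protein gives no answer, though, a failed tracer gives a bigger circuit than really exists.

Neurexin ligands can mark unconnected neurons despite impressive clustering, probably because some ligand remains where cells merely touch. The evidence from different laboratories is mixed, so the team should test theirs. The fly's smell centre is divided into compartments called glomeruli, and output neurons confined to other compartments make recognisable non-partners. These should light up no more often than in flies lacking the ligand's genetic driver. The team should try synaptobrevin and syndecan fusions first, choose by that test, and verify any surviving surprise with electron microscopy or paired recordings.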